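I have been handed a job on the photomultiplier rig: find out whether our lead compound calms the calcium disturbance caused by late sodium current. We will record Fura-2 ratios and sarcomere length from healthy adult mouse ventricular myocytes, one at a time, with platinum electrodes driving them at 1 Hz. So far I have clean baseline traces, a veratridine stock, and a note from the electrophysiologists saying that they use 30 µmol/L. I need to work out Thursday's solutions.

I should begin near 20 nmol/L veratridine and titrate against the number of unstimulated transients. Changing the detector leaves the biology alone. My cells are unclamped, so sodium can build with each beat and bring calcium up with it. Nanomolar exposure can produce extra events within minutes, while the electrophysiologists' dose would probably leave nothing to rescue. The starting figure is thinly supported, so I will check it on continuous, unaveraged traces with stimulus marks. If resting sarcomeres keep shortening, I will dilute further, and if the rhythm stays regular, I will edge upward.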